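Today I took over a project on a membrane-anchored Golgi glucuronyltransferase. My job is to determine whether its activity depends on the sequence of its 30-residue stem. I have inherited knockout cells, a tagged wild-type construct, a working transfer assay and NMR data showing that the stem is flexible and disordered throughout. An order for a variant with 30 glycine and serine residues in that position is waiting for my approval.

Before signing, I want to know whether this swap preserves the tether's geometry. Matching residue counts goes wrong when the original is helical, since about 1.5 Å per residue becomes as much as 3.5 Å. The replacement may then be too long, and I would need a series including one about half the size.

The NMR data show that this stem is already a flexible chain. With no helical residues to convert, 30 residues replace 30 with about the same reach. Halving the linker would simply shorten the tether. I will approve the order as written and proceed as follows.

1. I will express the variant and wild type side by side in the knockout cells, with empty vector to define the background.

2. I will measure cellular product and divide lysate activity by enzyme abundance. Any cleaved form likely to contain the full catalytic domain belongs in that denominator, or I could overstate specific activity.

3. I will compare both proteins with endoplasmic reticulum and Golgi markers. Low activity together with retention in the reticulum would point toward folding or trafficking.

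4. I will read the result as an ordinary substitution experiment. Full rescue means that the native sequence is unnecessary for activity under these conditions. A clear loss suggests that something about the native residues contributes, since reach is comparable. I could follow that up with a soluble stemless enzyme to see whether the catalytic domain works alone.

5. I will assess stability with a cycloheximide chase and assembly by co-immunoprecipitation of differently tagged copies. Normal activity would not guarantee that either is intact.

My report will state that the constructs were overexpressed, because rescue could be weaker at endogenous levels. The single 30-residue design can go to synthesis today.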